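When an instrument counts the surroundings along with the object, even a tiny object can give an impressive reading. Gel measurements of mouse telomeres do this. The enzymes cut far inside the chromosome, leaving other DNA attached to the terminal repeats, and short telomeres look long.

So do caliper measurements of early cheek tumors in mice. The jaws close over healthy muscle as well, and return a respectable volume when there is barely any growth to measure.

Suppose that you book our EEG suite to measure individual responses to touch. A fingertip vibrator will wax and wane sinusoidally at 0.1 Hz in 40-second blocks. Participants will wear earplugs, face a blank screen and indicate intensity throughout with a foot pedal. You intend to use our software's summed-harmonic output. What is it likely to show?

Your design has an action cycling alongside the sensation, and a broad total will absorb both. The sum stands where the fragment length or caliper volume did, with pedal-related activity as the attached DNA or muscle. We would suspect an inflated tactile response, perhaps convincing even in people who have little.

With slow heat or sound, limited evidence indicates that ongoing rating can enlarge harmonics while sparing the fundamental. Sound may also lack a dependable fundamental after transients are removed. Whether vibration behaves this way needs checking, and we can offer no fixed correction.

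Please book time for identical blocks without rating, and set the high-pass to 0.02 Hz or below. Clean brief repeating responses from both sets, then compare them frequency by frequency. Task-driven peaks should shrink without the pedal. Report 0.1 Hz alone, relative to its adjacent bins, adding only harmonics that remain in the unrated blocks, as measured there.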